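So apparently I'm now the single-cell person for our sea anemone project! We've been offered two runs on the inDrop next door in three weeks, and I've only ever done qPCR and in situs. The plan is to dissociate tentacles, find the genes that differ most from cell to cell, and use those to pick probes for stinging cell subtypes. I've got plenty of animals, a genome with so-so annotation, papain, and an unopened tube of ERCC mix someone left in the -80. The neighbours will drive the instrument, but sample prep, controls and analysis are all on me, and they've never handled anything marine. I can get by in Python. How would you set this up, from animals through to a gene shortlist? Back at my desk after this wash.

Spend the first two weeks on dissociation, then use the runs for two independent preparations. Your main obstacle is salt: marine cells suffer in ordinary PBS, while seawater can inhibit reverse transcription.

1. Starve animals for two or three days, relax them in magnesium chloride, and rinse cut tentacles in calcium- and magnesium-free artificial seawater. Try papain at around 1 mg/ml for 15, 30 and 45 minutes at room temperature, pipetting gently.

2. Filter at 40 microns, wash at about 300 to 500 g, and keep cold. Aim for 85 to 90% viability and check for intact, undischarged stinging cells. Include tentacle bases and some body column, since developing cnidocytes express many of the best markers.

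3. Test your loading buffer in their RT chemistry at the final droplet concentration, using qPCR as the readout. Find the lowest salt your cells tolerate for 30 minutes, replacing lost osmolarity with mannitol if needed. Ask for a mock encapsulation to check settling and clogging.

4. Collect around 3,000 to 5,000 cells per run, at 30,000 reads each. Skip the ERCCs, which enter every droplet, waste reads and can overstate the technical noise in your own genes. Save undissociated tentacle for bulk RNA-seq to reveal dissociation artefacts and improve the annotation.

5. Extend gene models 1 to 2 kb downstream without overlapping neighbours, because inDrop reads 3' ends that your annotation may lack. Count with STARsolo or the indrops pipeline, after confirming their library version.

6. In Scanpy, remove empty droplets and doublets, then select about 2,000 variable genes by Pearson residuals on raw counts. Droplet noise is close to Poisson once each cell's total is accounted for, so you need no fitted noise curve. This may not hold everywhere, so check that weakly expressed genes have residual variance near 1. Then normalise and cluster. Variability alone mostly gives broad cell type markers, so identify cnidocytes by minicollagens and nematogalectins, then reselect genes and subcluster those.

7. Shortlist three to five abundant, specific genes per subcluster that appear in both runs. Pair probes with a minicollagen and check capsule morphology, since subclusters may be developmental stages.

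If live cells won't cooperate by week two, try ACME fixation and check RNA integrity before committing a run.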